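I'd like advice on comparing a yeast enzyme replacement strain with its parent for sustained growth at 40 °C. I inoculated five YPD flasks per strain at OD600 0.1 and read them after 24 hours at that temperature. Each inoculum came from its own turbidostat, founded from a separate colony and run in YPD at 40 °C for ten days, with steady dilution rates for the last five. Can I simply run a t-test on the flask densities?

Yes, you can. A single batch can miss a benefit when cells have just left their normal temperature, and that situation calls for about seven daily passages in the heat. Your inocula had already spent ten days dividing at 40 °C and were growing steadily, so the flasks involved no temperature shift.

Plot the ten densities, apply a two-sided Welch's t-test with five independent values per strain, and report the difference with its confidence interval. Check that any advantage is shared across lineages, and describe it as a difference in 24-hour density.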